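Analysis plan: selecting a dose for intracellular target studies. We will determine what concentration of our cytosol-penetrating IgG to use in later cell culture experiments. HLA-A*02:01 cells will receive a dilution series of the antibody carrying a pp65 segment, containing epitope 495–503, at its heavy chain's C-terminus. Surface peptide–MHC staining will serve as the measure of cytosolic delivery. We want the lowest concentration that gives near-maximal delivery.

Only curves obtained with pp65 480–516 will determine the dose. The obvious reporter, 480–503, also loads MHC-I from outside cells, so its curve could recommend a concentration that delivers little. The native 13-residue tail blocks that contribution and ties display to cytosolic processing. Shorter tails will not be substituted, because display requires about seven residues and 13–16 perform best.

At each concentration, we will subtract carrier-only staining from tailed-fusion staining. We will fit the corrected curve and select the lowest concentration that approaches its plateau.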